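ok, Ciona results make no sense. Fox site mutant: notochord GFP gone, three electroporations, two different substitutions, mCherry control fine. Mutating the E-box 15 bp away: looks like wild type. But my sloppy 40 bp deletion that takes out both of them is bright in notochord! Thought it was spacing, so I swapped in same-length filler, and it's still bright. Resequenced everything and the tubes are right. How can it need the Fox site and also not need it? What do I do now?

Most likely the Fox site is there to counteract a repressor that binds within those 40 bp. Remove Fox alone and the repressor wins. Remove both and activators elsewhere in the enhancer do the job. The E-box is the obvious suspect, since mutating it would show nothing while Fox is already overcoming it.

1. Make the Fox and E-box double point mutant, using your existing substitutions. Electroporate it alongside wild type, both singles and the filler, scoring about 100 mCherry-positive embryos each in three batches. If notochord GFP returns, the E-box mediates the repression.
2. If it stays dark, the repressor probably binds elsewhere or survives your E-box substitution. Scan the 40 bp with 6 to 8 bp substitutions in the Fox mutant background and look for rescue. Build these now to save a round.
3. If nothing rescues, replace each half of the region in case there are redundant repressor sites. An accidentally created activator site is unlikely, given that both deletion and filler work.

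Once you have the site, knock down candidate repressors by CRISPR or morpholino, which should switch the Fox mutant back on. Snail is worth checking because it binds some E-boxes, but confirm expression in the notochord lineage. Score muscle and mesenchyme too, as the repressor's normal job may be keeping the enhancer off elsewhere.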